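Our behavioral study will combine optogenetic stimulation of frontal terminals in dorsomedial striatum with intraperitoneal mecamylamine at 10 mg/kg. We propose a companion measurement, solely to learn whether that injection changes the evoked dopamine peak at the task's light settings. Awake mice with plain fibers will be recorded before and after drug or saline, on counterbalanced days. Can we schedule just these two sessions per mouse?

Sensor bleaching might seem a threat, but the saline day measures it. More interesting is the pairing of strong stimulation with a possibly partial block, since output can hold steady while its supporting activity falls. In mutant worms, for instance, the nuclear lining can wash out normally in detergent despite incomplete loosening, possibly because a little loosening is enough.

This injection can indeed spare optogenetically evoked dopamine that local infusion would reduce by about 60%. But that misleads only someone who infers that nicotinic receptors are uninvolved. You ask what this injection does to this peak, and an unchanged peak would answer you correctly, whatever the reason.

Two sessions will do, with no infusion arm. Keep the task's dose, timing and light settings, and report the within-mouse difference between drug and saline with its confidence interval.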